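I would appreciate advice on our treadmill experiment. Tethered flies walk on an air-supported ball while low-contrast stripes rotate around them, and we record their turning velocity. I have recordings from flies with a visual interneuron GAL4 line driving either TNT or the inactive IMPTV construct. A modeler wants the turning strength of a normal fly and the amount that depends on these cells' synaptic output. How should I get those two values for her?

You need another genotype before sending either value. Flies expressing IMPTV can be partly impaired even though it leaves synaptobrevin intact. If yours turn at a level between non-expressing and silenced flies, using them as normal would build too weak a response into the model. This does not happen with every driver or stimulus, so measure it on your rig.

1. **Breed the baseline.** Use flies carrying UAS-TNT and the driver's empty landing site, matched in background to your other groups. They express neither toxin and will supply the normal value. This step matters most.
2. **Set the stimulus.** Record a contrast-response curve in baseline flies and choose a contrast that gives reliable turning below saturation.
3. **Record the groups together.** Interleave baseline, IMPTV and TNT flies across the same sessions. Add driver-only flies to detect GAL4 effects.
4. **Score each fly once.** Average its turning velocity in the direction of stripe motion across trials. Label the three group means B, I and T, respectively.
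5. **Estimate the differences with Tukey intervals.** B − T gives the full deficit. I − T gives the further loss from blocking release, if the constructs are expressed comparably. B − I gives the impairment that needs no cleavage.
6. **Interpret the ordering.** A small, tightly bounded B − I, with both groups above T, means silencing explains the deficit. A nonsignificant test alone does not show that. An intermediate I means silencing contributes alongside a possibly nonspecific loss. Similarly depressed I and T leave its role unestablished.
7. **Follow up a low I.** Test UAS-IMPTV without GAL4, where poor turning would implicate the insertion, leaky expression or background. Confirm the cells' role with another silencer.

Send her B as normal turning and I − T as the loss attributable to synaptic block, with B − I listed separately. If she needs something today, explain that your existing score describes IMPTV-expressing flies and that normal turning may be stronger.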